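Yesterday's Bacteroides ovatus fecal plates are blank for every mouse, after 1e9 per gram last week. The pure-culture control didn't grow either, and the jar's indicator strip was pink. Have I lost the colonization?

Probably not. A pink resazurin strip means there was oxygen in the jar, and the blank pure-culture control shows that this run couldn't support growth. Those plates tell you nothing about the mice, and B. ovatus is unlikely to vanish from every animal in a week without a change such as antibiotics.

The likeliest fault is a leaking lid, so clean the rim, check the O-ring and clamp, and look for cracks. Next is an expired sachet, one left open too long before sealing, or too few for the jar's volume. Use a fresh one and close the lid within a minute or so. If your system uses a palladium catalyst, replace it or regenerate it at 160°C for two hours. The sachet should warm up and the strip should turn white within a few hours, so check it before you go home.

Collect fresh pellets today, homogenize them in reduced PBS with 0.05% cysteine, and plate promptly, ideally on agar held anaerobically overnight. Cover a wide range, from the undiluted suspension to a millionfold dilution, so you get a count even if levels have dropped. Use another jar or a chamber if you can, include a fresh control on both your usual agar and a nonselective one, and allow a full 48 hours at 37°C. Freeze a spare pellet from each mouse as well, for species-specific qPCR if culture fails again. Yesterday's plates may grow if returned to anaerobic conditions, but the counts won't be reliable.

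If the strip stays white and the control grows only on nonselective agar, check the antibiotics and supplements in your usual plates, particularly hemin. If it grows on neither, try a fresh stock and new medium. Only if the control grows well and the fecal plates remain blank should you suspect real loss. Record yesterday as a technical failure rather than zero, and hold off on redosing the mice.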